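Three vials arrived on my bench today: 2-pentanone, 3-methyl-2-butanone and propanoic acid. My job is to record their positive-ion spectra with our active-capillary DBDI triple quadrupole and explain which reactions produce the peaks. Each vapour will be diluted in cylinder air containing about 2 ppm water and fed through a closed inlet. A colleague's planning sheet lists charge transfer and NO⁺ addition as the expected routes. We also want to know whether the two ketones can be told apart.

The sheet omits the route I think most likely. NO⁺ and O₂⁺• will be there, but the leading reagent in such dry air can be m/z 29, probably N₂H⁺, which donates a proton very energetically.

I can estimate the energy from proton affinities. Small ketones lie near 810–840 kJ/mol and N₂ at 494, leaving about 320–350. With water at 691, hydronium leaves just 120–150. I therefore expect the ketones' MH⁺ at 87 to nearly vanish, giving full scans that look like collision-induced dissociation (CID) spectra. 2-Pentanone should give strong 45, while its branched isomer may favour 41, 43 or 59. The acid should fragment too, but keep more of its MH⁺ at 75.

My order of work is as follows.

1. I will start blank scans at m/z 10, looking for 29, 30 and 32 in dry gas and for clusters at 37 and 55 in humid gas.
2. I will route roughly three quarters of the flow through pure water, hold it steady for eight minutes or more, and confirm each mass from MH⁺ and its hydrate.
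3. Without touching the source settings, I will change to dry gas and let the reagent ions stabilise. These spectra get their own reference set and may separate the isomers, though total current could fall over tenfold.
4. I will compare each with CID of humid-generated MH⁺, beginning near 20 V in argon. Common major fragments, plus weak McLafferty signal at 58 from 2-pentanone, would favour protonation over charge transfer.
5. I will send 29 into CO₂ at zero collision energy. Its proton affinity of 541 lies between those of N₂ and CO (594), so forming 45 supports N₂H⁺ without ruling out accompanying HCO⁺.

I will call the mechanism probable, since the evidence is narrow and some fragments may form otherwise.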